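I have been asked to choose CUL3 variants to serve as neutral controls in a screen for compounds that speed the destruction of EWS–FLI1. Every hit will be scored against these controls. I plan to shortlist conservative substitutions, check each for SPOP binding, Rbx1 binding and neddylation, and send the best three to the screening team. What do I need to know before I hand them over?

Those binding and neddylation signals arise whenever the scaffold recruits its partners and receives NEDD8, whether or not any substrate is destroyed. In cultured cells, the conservative variant E358Q gives all three normally, yet it fails to lower EWS–FLI1, and SPOP binds less of that substrate. A control like that would distort the baseline of the whole screen.

My deciding measurement must therefore be EWS–FLI1 abundance. I will express each candidate and wild type at several matched, nonsaturating levels, include empty vector, and omit proteasome inhibitor. Unless wild type clearly lowers the substrate, I will adjust the assay and repeat it.

I will also compare SPOP–substrate binding at equal substrate input, since accumulated protein could hide a weak interaction. That result counts for less, because binding would miss a failure of ubiquitin transfer. If a line carries a candidate, its response to separate, verified CUL3 and SPOP knockdowns, beside wild-type lines, can add support.

I will hand over only variants that lower EWS–FLI1 as well as wild type across doses under our screening conditions.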